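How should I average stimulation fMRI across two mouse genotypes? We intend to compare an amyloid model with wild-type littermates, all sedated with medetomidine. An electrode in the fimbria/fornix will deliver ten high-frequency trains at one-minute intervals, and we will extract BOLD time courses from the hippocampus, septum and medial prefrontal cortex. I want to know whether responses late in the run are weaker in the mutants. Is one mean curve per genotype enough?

Best answer: Look at the individual sessions first. In male rats under medetomidine, identical stimulation of this kind gives either a short first hippocampal response or one that stays up long afterward. Sessions with the long response also respond more strongly to much later trains, and correcting the baseline does not remove that. This hasn't been established for mice, but if yours do the same, a few extra long sessions among the wild types could look like a weaker late response in the mutants.

Here is what I would do.

1. Run a pilot at your settings to choose group sizes, rather than borrowing proportions from rats.
2. For every scan, extract the dorsal hippocampal signal on the electrode side, divide it by its initial baseline, and plot all the traces together.
3. Have someone who cannot see the genotypes mark whether each first response has recovered before the second train. Score repeat scans afresh, since rats can change pattern between sessions.
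4. For each train, calculate 100 × (signal / baseline − 1), taking the preceding 12 seconds as baseline. Average trains five to ten to get one late value per session and region.
5. If every scan has the same pattern, pool them and make your mean curves.
6. If there are two patterns, report how many of each occur in each genotype. Then compare late values between the two classes in the wild types, one region at a time.
7. Pool the late trains in regions where the classes are closely similar. Where they differ, or you have too few scans to judge, the first thing to try is comparing genotypes within one class.

That last comparison is practical, though it has not been shown to yield better conclusions. It discards sessions, and it can be biased if genotype itself influences which pattern appears. Whenever you use it, put the pooled comparison and the class counts in the same figure.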